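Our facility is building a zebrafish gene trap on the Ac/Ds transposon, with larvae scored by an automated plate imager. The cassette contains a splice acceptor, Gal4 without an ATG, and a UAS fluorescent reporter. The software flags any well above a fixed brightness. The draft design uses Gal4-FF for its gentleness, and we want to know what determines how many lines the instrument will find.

Without an ATG, Gal4 exists only as a fusion, so signal depends on the trapped gene's expression, the activity surviving fusion, and activator strength. You control only the last. Weakening it probably pushes most traps below the detection threshold, so Gal4-FF can yield nothing from a small screen. Toxicity, its usual justification, has not been evident with Gal4-VP16 fusions. Therefore default to Gal4-VP16. Evidence comes from one backbone, so before raising founders, inject any weaker candidate alongside it, image at three days with identical settings, and redesign if it is dimmer.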